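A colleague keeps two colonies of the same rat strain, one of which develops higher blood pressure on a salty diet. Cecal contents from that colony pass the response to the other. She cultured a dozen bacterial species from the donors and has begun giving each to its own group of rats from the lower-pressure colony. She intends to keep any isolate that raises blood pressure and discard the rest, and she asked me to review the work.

Screen the isolates in rats from the high-pressure colony, after an antibiotic has abolished their response. Your transfer supplied a whole community, but a lone isolate may need partners that the other colony lacks, so you could discard a real driver. In treated rats, those partners may survive or regrow.

Confirm that suppression outlasts the assay, then stop the drug and add back one isolate per group. Include untreated and antibiotic-only rats from that same colony, both given saline. Keep isolates that move pressure from the antibiotic-only level toward the untreated level.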